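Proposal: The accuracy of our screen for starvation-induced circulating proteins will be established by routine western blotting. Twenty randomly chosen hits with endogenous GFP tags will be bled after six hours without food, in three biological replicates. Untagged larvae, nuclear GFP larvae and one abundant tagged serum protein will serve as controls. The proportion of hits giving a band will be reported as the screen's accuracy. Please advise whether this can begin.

Review: The design guards well against false signals, but nothing in it measures missed ones. A confirmation rate is limited by the confirming method's own ability to find true cases. If that ceiling is unknown, the method's shortcomings appear to be errors in whatever is being checked.

Here the serum protein shows that transfer and antibody worked, and little else. Half or more of authentic hemolymph proteins can escape this assay, probably through effects of the tag, its removal or background. Your reported accuracy could be too low by twofold or more, although the size is uncertain.

Before starting, add no fewer than five proteins independently known to circulate in starved larvae. They should carry similar endogenous tags and vary in abundance, size and processing as the hits do. Put them through the same starvation, bleeding and scoring. Retain every undetected control, and don't filter either group by transcript level, which can't be relied on to predict misses. Then replace the accuracy claim with: "We will report the panel's detection rate with its 95% Wilson interval, compare confirmed hits with twenty times that rate, and record undetected hits as inconclusive."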